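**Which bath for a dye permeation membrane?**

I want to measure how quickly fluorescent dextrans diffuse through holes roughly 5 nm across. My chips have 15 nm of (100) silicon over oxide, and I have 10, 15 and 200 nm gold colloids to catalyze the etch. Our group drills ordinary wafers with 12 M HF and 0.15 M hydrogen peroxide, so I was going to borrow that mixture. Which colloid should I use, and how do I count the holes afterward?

Cut the peroxide to about 20 mM, and use concentrated HF. Combine 1.6 mL water, 3.2 mL 49% HF and 10 µL 30% H2O2 just before use, which gives roughly 19 M HF.

Your wafer mixture easily meets the usual criterion for straight holes, [HF]/([HF] + [H2O2]) above 0.7. On a film this thin, however, it can send large gold particles sideways, carving slits less than 10 nm across and as much as several micrometers long. Presumably the oxide stops downward progress while plentiful oxidant keeps the reaction going. One long slit could carry more dextran than many pores together.

With the bath settled, proceed as follows.

1. Pick the 200 nm colloid. Gold larger than 1.1 times the film thickness detaches in this bath and leaves 4–5 nm holes. Your 15 nm gold falls in the 0.8–1.1 range, where it may stay lodged. Your 10 nm gold would sink through and leave holes around 11 nm wide.
2. Count the deposited particles under dark-field illumination, and protect any bare backside oxide.
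3. Etch a spare chip under a 10–20 µL drop for about 60 seconds. Follow full HF precautions, because even a small splash on skin can be fatal.
4. Search SEM fields several micrometers across before magnifying anything. If you find slits, repeat with half the peroxide and the same HF.
5. View the oxide undercuts by differential interference contrast. A round through-pore leaves a circle, usually 200–300 nm across. Trust that shape over the occasional surface track, which even a good bath produces.
6. Count those circles to get the pore number, and obtain diameters by TEM.

The peroxide guidance is qualitative and rests on 200 nm gold on 18 nm silicon at one HF strength. Recheck it on your film, and recalibrate for different doping, another catalyst or weaker HF.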